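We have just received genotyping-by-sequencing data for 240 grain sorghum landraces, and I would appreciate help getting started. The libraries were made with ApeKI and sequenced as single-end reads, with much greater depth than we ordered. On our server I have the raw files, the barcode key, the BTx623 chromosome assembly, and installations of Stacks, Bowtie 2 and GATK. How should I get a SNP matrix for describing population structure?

Follow the standard reference-based workflow. Deep libraries can cause trouble when there is no genome and loci must be merged between samples with cstacks, which may lose shared tags without reporting it. In that setting, I would recluster the pooled consensuses with ustacks and collapse near-identical tags. You have a sorghum assembly, however, so chromosome coordinates will match loci between landraces, and that merge never takes place.

1. Demultiplex with `process_radtags`, specifying ApeKI, and remove adapter sequence and poor reads. Inspect the counts for failed libraries.
2. Index BTx623 with `bowtie2-build` and align every landrace, assigning a read group with its sample name.
3. Sort and index the alignments, and exclude ambiguous placements. A mapping quality of 20 is a reasonable starting cutoff. Do not remove duplicates by position, because independent restriction fragments naturally begin at the same site.
4. Run GATK HaplotypeCaller in GVCF mode for each landrace, combine the files, and genotype the panel jointly.
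5. Keep well-supported biallelic SNPs. Where you need to distinguish heterozygotes, set calls with fewer than about eight reads to missing, then remove sites and samples with excessive missing data.
6. Examine sites with extreme depth or widespread heterozygosity. Sorghum mostly self-pollinates, so these often reflect duplicated sequences aligning to one position.
7. Prune markers in strong linkage disequilibrium and run a principal component analysis.

Before interpreting the groups, check whether the leading components track plate, read count or missingness. Compare alignment rates among the groups as well, since landraces distant from BTx623 may map somewhat less completely. The extra depth should simply give you more confident genotypes, and you have no need to construct a separate tag reference.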